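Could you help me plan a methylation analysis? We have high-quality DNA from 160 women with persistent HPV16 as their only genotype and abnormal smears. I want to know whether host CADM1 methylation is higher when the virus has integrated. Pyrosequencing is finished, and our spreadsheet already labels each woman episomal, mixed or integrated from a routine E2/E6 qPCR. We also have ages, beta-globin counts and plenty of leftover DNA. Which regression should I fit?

Rebuild the labels before fitting anything. Your E2 assay registers only damage within its own amplicon, so viruses opened in E1, L2 or L1 can appear intact. Perhaps a tenth of your episomal group carries integrants, which would tend to blur a methylation difference.

1. Cover E1 through L1 with five HPV16 probe assays of 1–2 kb, for E1, E2, E4/E5, L2 and L1, leaving minimal gaps. This matters most, because it should cut missed integrations from about a quarter to under a tenth while rarely adding false calls.
2. Run these and a similarly sized E6/E7 reference separately, with longer extension and individual standard curves.
3. Calculate R as the lowest tile count divided by the E6/E7 count. Provisionally, above 0.9 is presumed episomal, 0.1–0.9 is mixed and below 0.1 is integrated. Check the upper cutoff on intact controls, and sequence junctions in a subset.
4. Regress methylation on the new categories, adjusting for age. Repeat without the negative calls above roughly 40 copies per cell (2 × E6/E7 ÷ beta-globin), since abundant episomes conceal integrants.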